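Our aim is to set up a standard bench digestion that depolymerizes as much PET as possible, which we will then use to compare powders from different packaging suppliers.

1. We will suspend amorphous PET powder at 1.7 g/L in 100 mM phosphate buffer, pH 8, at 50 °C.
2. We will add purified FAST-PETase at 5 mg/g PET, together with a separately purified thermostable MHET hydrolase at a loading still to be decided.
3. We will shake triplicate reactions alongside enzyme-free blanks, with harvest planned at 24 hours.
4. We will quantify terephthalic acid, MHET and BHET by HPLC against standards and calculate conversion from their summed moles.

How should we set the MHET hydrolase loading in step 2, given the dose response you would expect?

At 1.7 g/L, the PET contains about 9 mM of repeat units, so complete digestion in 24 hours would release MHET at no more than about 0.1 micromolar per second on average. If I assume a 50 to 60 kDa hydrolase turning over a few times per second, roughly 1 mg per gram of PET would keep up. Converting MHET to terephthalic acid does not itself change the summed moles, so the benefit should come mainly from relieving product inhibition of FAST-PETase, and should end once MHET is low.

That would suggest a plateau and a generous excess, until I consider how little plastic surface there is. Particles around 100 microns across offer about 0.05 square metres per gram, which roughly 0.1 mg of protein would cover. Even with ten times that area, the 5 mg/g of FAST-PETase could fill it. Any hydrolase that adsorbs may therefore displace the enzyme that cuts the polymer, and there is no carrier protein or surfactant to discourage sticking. Is there any reason that cost should begin only at high doses? If the surface is already full, even a small addition could interfere from the first minute. The benefit has to wait until MHET would have accumulated enough to inhibit, which may take much of the run in such a dilute suspension. Conversion at 24 hours could therefore fall from the lowest dose onward, with any gain arriving after harvest. Surface competition is only one possible cause of interference, and results with these mixtures vary between laboratories, so this is a risk to check.

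I would make zero the default for step 2 and test it against 0.5, 1, 2 and 5 mg/g in triplicate on one reference powder, with FAST-PETase fixed. A parallel set harvested at 48 hours would show whether a benefit is merely late. I would add hydrolase to the standard digestion only if it clearly raises the summed products at 24 hours, however much purer it makes the terephthalic acid, and then hold that choice constant across suppliers.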